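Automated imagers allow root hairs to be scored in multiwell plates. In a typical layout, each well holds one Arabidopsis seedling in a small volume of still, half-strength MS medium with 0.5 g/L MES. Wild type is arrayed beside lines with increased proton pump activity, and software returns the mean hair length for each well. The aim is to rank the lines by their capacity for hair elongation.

Run every line at two buffer strengths before ranking it. Strongly pumping roots acidify standard medium, which curtails their own hairs and can send a good elongator to the bottom of the ranking.

Fill half the wells with standard medium and half with medium containing 10 mM MES (1.95 g/L anhydrous), both set to pH 5.7. Image at one age, subtract the wild-type mean within each medium, and test the line-by-buffer interaction across replicate wells. A line that catches up with or overtakes wild type in strong buffer was probably held back by the acid it released.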